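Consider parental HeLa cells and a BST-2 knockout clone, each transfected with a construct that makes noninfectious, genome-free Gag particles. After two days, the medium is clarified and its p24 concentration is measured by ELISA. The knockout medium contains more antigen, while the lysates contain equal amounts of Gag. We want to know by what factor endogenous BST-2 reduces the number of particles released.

Antigen reaches the medium both inside particles, in amount P, and outside them, in amount S. The ELISA reports their sum, T. Using k for knockout and w for parental cells, the observed ratio is

R = (Pk + Sk) / (Pw + Sw).

We want Pk/Pw. BST-2 reduces Pw without necessarily reducing Sw, so free antigen can make up most of the denominator. Replication and matched expression leave that term untouched.

Writing the pelletable fraction as f = P/T gives

Pk/Pw = R × fk/fw.

Suppose, purely for the arithmetic, that Pk is 120 units, Pw is 4, and S is 16 in both cultures. R is then 136/20, or 6.8, although the particle antigen ratio is 30. Whenever fw is below fk, R understates the effect. This mechanism is a proposed explanation, and laboratories disagree about the gap, so both fractions must be measured in your own cells.

To obtain the terms, keep an aliquot of each clarified medium and spin equal volumes of the rest for three hours at 23,000 g. Assay input, pellet and supernatant, and convert to amounts. Test that P + S = T, because losing part of the tiny parental pellet would exaggerate the answer. Calculate each f, then report Pk/Pw adjusted for cellular Gag. If the fractions are similar, R suffices.

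The derivation assumes that antigen is detected equally well in both samples. Check this by immunoblot, serially diluting the knockout pellet until its capsid band matches the parental one, and look for differences in uncleaved Gag, which many ELISAs underread. Moving from antigen to particle number further requires comparable Gag per particle.

Without fractionation, R is a supernatant antigen ratio and a probable lower bound on the particle effect. It cannot supply a percentage of particles retained.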